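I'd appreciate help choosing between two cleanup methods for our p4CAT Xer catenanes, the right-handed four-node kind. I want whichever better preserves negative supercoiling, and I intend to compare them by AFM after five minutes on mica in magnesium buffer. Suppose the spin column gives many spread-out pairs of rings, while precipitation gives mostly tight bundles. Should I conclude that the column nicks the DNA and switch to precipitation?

Don't switch on that evidence, because the spread-out sample could be the better one. On mica with magnesium, this catenane can look more open when negatively supercoiled and more bundled when nicked. The reason is uncertain, and purification itself might also influence the shapes.

Find out what each state looks like in your hands. Take one supercoiled stock, digest half with a nicking enzyme and incubate the rest without enzyme. Put both through a single cleanup method, then check their states on a gel.

Deposit the pair with identical DNA amounts, buffer and timing. Wash and image in 20 mM HEPES pH 7.4, 3 mM NiCl₂ at 0.5–1 nm per pixel. Ask someone unaware of the labels to score about 100 molecules of each over three depositions, including bundles they cannot trace. Bundling supports supercoiling only if your supercoiled reference is clearly the tighter one.

Meanwhile, run the column and precipitation products beside those references on a gel, and choose the method that leaves the larger supercoiled fraction.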